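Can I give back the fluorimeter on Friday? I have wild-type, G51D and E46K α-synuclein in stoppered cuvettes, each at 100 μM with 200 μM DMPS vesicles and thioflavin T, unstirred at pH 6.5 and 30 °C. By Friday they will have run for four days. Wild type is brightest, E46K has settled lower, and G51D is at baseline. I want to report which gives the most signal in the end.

Keep measuring for at least 400 h, and book 600 h. On DMPS, slow variants can sit at baseline or on temporary plateaus for 200–300 h, then outshine wild type fiftyfold or more, so Friday's order could be backwards. Use fixed settings that put wild type below 1% of full scale, because saturation imitates a plateau. Check parallel samples by circular dichroism now and at 200, 400 and 600 h, adding electron microscopy, since structure can change under steady fluorescence. These timings come from one laboratory, so continue if anything is still climbing.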